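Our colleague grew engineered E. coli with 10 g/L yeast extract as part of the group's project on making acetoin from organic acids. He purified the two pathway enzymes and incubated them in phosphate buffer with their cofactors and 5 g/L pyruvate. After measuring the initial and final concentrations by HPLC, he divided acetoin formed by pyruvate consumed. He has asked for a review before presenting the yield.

A product peak counts acetoin from every available carbon source. That matters when cells grow on acetate with yeast extract, which can supply almost the whole peak and warrants switching to defined medium with aspartate and vitamins.

Here, purification removed the cells and broth before the reaction began, leaving pyruvate as the only substrate. His calculation therefore stands, and his growth medium needs no change. He should present acetoin formed per pyruvate consumed as planned, alongside the theoretical maximum of one mole for every two.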